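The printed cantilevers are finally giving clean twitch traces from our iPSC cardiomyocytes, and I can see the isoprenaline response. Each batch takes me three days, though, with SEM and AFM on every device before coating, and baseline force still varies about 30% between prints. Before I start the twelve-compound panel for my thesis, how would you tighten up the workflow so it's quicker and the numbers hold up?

I'd drop SEM and AFM on every device and use two or three sacrificial cantilevers per print. Measure their stiffness by AFM in warm medium, check the working devices optically, and keep SEM for troubleshooting, since drying and beam exposure can alter the polymer. If your earlier AFM was in air, measure a few both dry and wet before quoting those forces. Slender IP-PDMS bridges can soften severalfold on immersion, so dry values inflate force, though your cantilevers may not behave the same way.

First, use your existing data to check that stiffness within a print agrees to about 10%. If it doesn't, correct each device using its optical dimensions, especially thickness, which enters cubed. If the 30% spread remains after individual calibration, it's probably the cells, so standardise seeding density, coating and days in culture, ideally using banked lots. If it tracks stiffness, fix the resin lot, dose and development time.

For the panel, normalise each device to its own baseline, which cancels stiffness. Pace at 1 to 1.5 Hz, above the spontaneous rate, hold at 37 °C, and run five or six cumulative concentrations. Include time-matched vehicle and isoprenaline controls in every batch, with DMSO constant at 0.1% or less.

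Randomise compounds across prints and use at least three independent differentiations as your replicates, with three or four devices per compound in each. Set exclusion limits for weak twitches, drift and failed pacing beforehand. One pilot with isoprenaline and nifedipine will show whether the shorter workflow detects both increases and decreases.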